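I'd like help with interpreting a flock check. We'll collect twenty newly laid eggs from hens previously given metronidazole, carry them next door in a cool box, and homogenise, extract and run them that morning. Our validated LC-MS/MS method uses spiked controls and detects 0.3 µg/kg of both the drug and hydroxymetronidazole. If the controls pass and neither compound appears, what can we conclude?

A negative from a complex mixture always makes me ask whether the target could have disappeared before measurement. HIV vaccine proteins, for instance, can become undetectable to antibodies after a few warm days in one adjuvant, for reasons unknown.

Such losses need time. Eggs refrigerated for a month lose around 60% of their metronidazole and 75% of its hydroxy metabolite, enough to erase a weak positive. That is why eggs awaiting analysis belong at −20 °C.

Yours go from hen to instrument in one morning, so there is no storage period to account for. Run the method as planned and take the result at face value. Report that neither compound was detected in those twenty eggs, at a detection limit of 0.3 µg/kg.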